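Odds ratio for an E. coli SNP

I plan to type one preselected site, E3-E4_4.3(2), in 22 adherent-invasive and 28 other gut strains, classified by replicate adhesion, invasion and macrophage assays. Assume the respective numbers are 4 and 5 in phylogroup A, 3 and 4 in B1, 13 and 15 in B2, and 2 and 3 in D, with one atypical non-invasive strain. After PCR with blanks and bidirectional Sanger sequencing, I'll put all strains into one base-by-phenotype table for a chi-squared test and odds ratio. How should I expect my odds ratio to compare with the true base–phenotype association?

Your odds ratio should be a fair, though imprecise, estimate of the true association in strains like these.

Pooling lineages can create a false link when a base simply tracks ancestry, but that requires the phylogroups to be unevenly represented between phenotypes. Yours are closely matched. Group A makes up 18% of both sets, B1 14% of both, B2 59% versus 54%, and D 9% versus 11%. Even a base found in every B2 strain and nowhere else would give an odds ratio of only about 1.25. One atypical strain changes little, so the single table is reasonable.

Replicated phenotyping and bidirectional sequencing should keep misclassification low, and one preselected site needs no multiple-testing correction. Sampling error will dominate the difference from the true value. With 50 strains and a reasonably common base, the 95% confidence interval will extend roughly threefold or more on either side of your estimate. Report that interval with the odds ratio, and use Fisher's exact test if any expected count falls below five.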